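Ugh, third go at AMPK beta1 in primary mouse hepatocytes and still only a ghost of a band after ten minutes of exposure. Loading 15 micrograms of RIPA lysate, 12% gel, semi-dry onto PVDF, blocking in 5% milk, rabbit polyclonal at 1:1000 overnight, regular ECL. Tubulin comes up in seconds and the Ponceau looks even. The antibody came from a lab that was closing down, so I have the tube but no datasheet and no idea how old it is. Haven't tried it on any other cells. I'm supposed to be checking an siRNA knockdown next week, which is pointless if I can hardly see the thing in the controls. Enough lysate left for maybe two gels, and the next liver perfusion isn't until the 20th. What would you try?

My best bet is the antibody, so order a knockout-validated one that recognizes mouse beta1 today, or borrow an aliquot. Beta1 is the main beta isoform in mouse liver and should be readily detectable. A beta1/beta2 antibody also works, since beta1 runs near 38 kDa with beta2 below it. Prefer an epitope away from the extreme N terminus, because beta1 is myristoylated there and an antibody raised against an unmodified N-terminal peptide may see that form poorly.

The other likely contributors are a modest load with ordinary ECL, and milk suppressing a weak antibody. Your Ponceau and tubulin argue against poor transfer.

Before spending lysate, reprobe an existing membrane at 1:250 overnight in 5% BSA/TBST, with fresh anti-rabbit secondary and a high-sensitivity substrate. If your tubulin antibody is mouse, it hasn't tested that secondary.

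When the replacement arrives, run one gel with duplicate halves, each carrying 30 to 40 micrograms of your lysate and a positive control such as mouse liver or HEK293. Probe one half with each antibody. If only the new one works, bin the old tube. If both see the control but not your hepatocytes, suspect the lysate and prepare the next with fresh protease inhibitors.

Save the remaining lysate for confirming conditions. Next week, collect RNA from parallel wells and freeze the protein samples, so qPCR can check the knockdown while you get the blot working.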